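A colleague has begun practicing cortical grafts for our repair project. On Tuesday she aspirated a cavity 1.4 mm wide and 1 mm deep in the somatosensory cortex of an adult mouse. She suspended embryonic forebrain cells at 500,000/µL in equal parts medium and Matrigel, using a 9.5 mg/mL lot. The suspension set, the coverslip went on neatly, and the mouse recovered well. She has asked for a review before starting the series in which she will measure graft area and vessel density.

Choosing half Matrigel to exceed the 3-4 mg/mL firm-gel guideline is standard practice, but it assumes that a firmer gel makes a better graft. In these cavities, even one part Matrigel to two or three of medium is liable to give variable grafts with gaps against the host. Seeing the mixture set during surgery tells her little about that outcome.

The main revision is to use one part Matrigel to four parts medium. Her lot will then supply 1.9 mg/mL, which should still hold such a concentrated suspension in place. It may be that the cavity and crowded cells lend structure while a soft matrix permits spreading, but that has not been shown.

She should prepare the carrier cold, log its protein content and resuspend the cells at her present density. The carrier behind this recommendation also contains VEGF at 20 ng/mL and methylprednisolone, neither of whose effects has been separated out. Next she should rinse the wound until bleeding ceases, allowing 5-20 minutes. The volume to deliver is π × 0.7² × 1, or 1.54 µL, followed by about 0.5 µL as fluid soaks away. She should seal only after gelling, which takes 10-30 minutes, so a liquid surface at ten minutes is no reason to enrich the mix.

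Since the evidence is modest and laboratories have had differing outcomes, the series should begin with a pilot of 1:3, 1:4 and 1:5 from her own bottle. Around day 14 she should assess area, animal-to-animal variation, contact with the host and uniformity of the cells. Vessel density needs its own comparison with the uninjured side, because the thinnest mix may trade graft size for blood supply. If set grafts still show gaps, her next move should be further dilution. A much larger cavity or a sparser suspension would call for a new titration.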